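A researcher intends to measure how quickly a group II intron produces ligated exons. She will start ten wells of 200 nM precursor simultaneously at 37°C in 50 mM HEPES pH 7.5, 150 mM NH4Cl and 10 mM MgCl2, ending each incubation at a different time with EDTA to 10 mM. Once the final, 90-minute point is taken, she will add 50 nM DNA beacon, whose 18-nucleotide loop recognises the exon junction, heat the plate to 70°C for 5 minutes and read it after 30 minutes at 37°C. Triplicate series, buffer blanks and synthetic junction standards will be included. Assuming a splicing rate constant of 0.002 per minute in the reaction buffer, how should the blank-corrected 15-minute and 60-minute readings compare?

If this experiment misled you despite good blanks and standards, the first place to look would be the quench, because neither control can splice. The 15-minute well waits another 75 minutes on the warm plate, and continued reaction would pull the readings together. The EDTA only equals the magnesium, but it binds tightly at this pH, leaving roughly 0.1 to 0.2 mM free. Even a 5% shortfall would leave only about 0.5 mM. Group II introns generally need millimolar magnesium or more, and this one is already slow at 10 mM, so appreciable splicing during the wait or heating is unlikely. Using 20 mM EDTA would add margin, but the stated quench should work.

The other thing those controls cannot see is beacon binding to unspliced precursor. That would add a similar background to both readings and compress their ratio, and opening just a few nanomolar beacon would be noticeable. With a loop reasonably centred on the junction, though, each exon offers only about nine base pairs against the competing stem, so binding should be weak. Nothing here suggests a lopsided probe, and a well given EDTA before magnesium would measure any offset.

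The fraction spliced is 1 − exp(−kt), which gives about 3.0% at 15 minutes and 11.3% at 60 minutes, or 5.9 and 22.6 nM ligated exons. Both are below the 50 nM beacon concentration, as is the final point at about 33 nM, and the ammonium chloride supports hybridisation after chelation. You should therefore expect the blank-corrected 60-minute reading to be about 3.8 times the 15-minute reading, just under fourfold because a little precursor has been consumed.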